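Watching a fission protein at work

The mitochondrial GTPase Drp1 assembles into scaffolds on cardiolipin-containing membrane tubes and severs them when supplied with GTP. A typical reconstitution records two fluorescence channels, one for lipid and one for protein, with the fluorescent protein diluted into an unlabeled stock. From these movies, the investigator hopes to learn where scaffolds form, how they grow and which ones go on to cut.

Such movies are interpretable only if the fluorescent molecules function. Cutting by a mixture cannot establish this, because unlabeled Drp1 may do all the work. Each probe must therefore pass two tests on its own.

First, measure phosphate release with malachite green, using 1 µM probe and 1 mM GTP at 37 °C in 20 mM HEPES pH 7.4, 150 mM KCl and 1 mM MgCl₂. Repeat with 100 µM lipid as 100 nm liposomes (25:75 cardiolipin:DOPC). Stimulation equals the rate with lipid divided by the rate without, and a value near one disqualifies the probe. Compare absolute rates with wild type as well. Second, confirm that the probe remains on tubes after a ten-minute incubation and a wash.

A small label is not necessarily harmless. For human isoform 3, routine cysteine labeling with Alexa 488 maleimide virtually eliminates stimulation. BODIPY-FL iodoacetamide can spare it but may promote aggregation. GFP at either end can cost over half the activity, yet 0.5 µM C-terminal monomeric EGFP fusion with 0.5 µM unlabeled Drp1 is a usable combination. Laboratories disagree, particularly about the better terminus, so verify your own preparation.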